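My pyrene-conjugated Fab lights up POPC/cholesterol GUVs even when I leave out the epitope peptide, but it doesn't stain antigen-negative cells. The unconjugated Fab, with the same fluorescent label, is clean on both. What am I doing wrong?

Probably nothing. My best bet is that the pyrene itself is inserting into the bilayer, helped by cholesterol, whose small headgroup exposes hydrophobic sites. GUVs offer bare lipid, whereas cells are probably shielded by their glycocalyx and crowded surface proteins.

Give the GUVs a coat too. Titrate DSPE-PEG2000 from 0 to 5 mol% in blanks and take the lowest level that brings the conjugate down to the unconjugated Fab's background. Around 3% is a starting guess. Then confirm that the epitope peptide gives signal and a nonbinding alanine mutant doesn't. Include peptide-bearing PEGylated POPC as a positive control, since cholesterol can hide membrane-proximal epitopes from unconjugated Fab.

If background persists, I'd check these in order:

1. Compare like with like, since washes and BSA or serum remove weakly bound conjugate. Image blank GUVs in your cell staining buffer, osmotically matched, and negative cells unwashed in protein-free buffer, at the same Fab concentration. If the difference disappears, the assay conditions explain it.
2. Titrate from about 5 to 200 nM on GUVs with and without peptide. Try 0.1 to 1% fatty acid-free BSA to compete for the pyrene, and work where the two curves separate best.
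3. Look at the rims. Smooth ones fit insertion, while puncta suggest aggregates, which size exclusion should remove. Check pyrene loading by intact mass too, aiming for one per Fab.

Failing that, move the pyrene or use a less hydrophobic group.

If you added pyrene to promote membrane contact, some binding to bare blanks comes with the design, so report it alongside the peptide-dependent signal.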